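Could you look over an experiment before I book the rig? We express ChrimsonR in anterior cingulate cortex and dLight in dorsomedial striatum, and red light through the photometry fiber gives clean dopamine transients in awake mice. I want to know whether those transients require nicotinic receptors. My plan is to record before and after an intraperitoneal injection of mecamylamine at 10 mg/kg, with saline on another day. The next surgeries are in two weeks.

Deliver the mecamylamine directly to the recording site, and give the next mice optofluid cannulas, which carry both light and drug. Your injection could leave cortically evoked dopamine intact even at a dose that strongly suppresses sensory responses, so a negative result would settle nothing. Peripheral effects leave little room to inject more.

Record a 7.5-minute baseline, stimulating every 30 seconds with single pulses and 20 Hz trains of three and ten. Pump in fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min. After 10 minutes, record again. Give each mouse a matching saline infusion on a separate day, counterbalancing the order.

Take the peak within two seconds of stimulation and calculate 100 × post-infusion peak / baseline peak. Compare drug with saline within mice at each pulse number. Expect roughly 40% to remain, although the evidence is limited, so confirm the settings in your first animals.

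At this concentration the drug may also block NMDA receptors. Check that evoked acetylcholine survives the infusion before calling the effect purely nicotinic.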